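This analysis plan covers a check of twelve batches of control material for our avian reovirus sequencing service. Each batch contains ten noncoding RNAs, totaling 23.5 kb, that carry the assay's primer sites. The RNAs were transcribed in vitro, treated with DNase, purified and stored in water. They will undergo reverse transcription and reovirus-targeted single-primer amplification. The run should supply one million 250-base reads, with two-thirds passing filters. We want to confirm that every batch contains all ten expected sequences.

The share of useful reads in a reovirus library depends largely on how much host RNA enters reverse transcription. Field isolates from chicken cells carry so much that Capto Core 700 and targeted amplification typically leave only 1–5% viral reads. Such samples need rRNA depletion before cDNA synthesis.

These controls were made without cells and stored in water, so they contain no chicken rRNA for probes to remove. We will therefore amplify them directly and pool them as usual.

The read requirement for 200× mean depth is 200 × 23,500 / (250 × 2/3 × target fraction). Assuming that 80% of reads are on target, to allow for amplification artifacts, each batch needs about 35,000 reads. Twelve batches need about 420,000, leaving ample room for uneven pooling.

We will trim primers, map to the expected sequences and report the actual on-target fraction. A batch will pass if all ten RNAs match their references and each reaches about 30×. We will not use these yields to size pools of cultured field isolates.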